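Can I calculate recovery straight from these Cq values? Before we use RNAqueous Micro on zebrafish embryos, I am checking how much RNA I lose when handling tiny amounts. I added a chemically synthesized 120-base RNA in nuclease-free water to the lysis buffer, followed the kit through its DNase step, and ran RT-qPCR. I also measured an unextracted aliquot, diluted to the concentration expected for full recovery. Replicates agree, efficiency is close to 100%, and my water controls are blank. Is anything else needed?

Yes, you can calculate it directly. At your efficiency, recovery is approximately 2^(Cq unextracted − Cq extracted), so a delay of one cycle would mean you recovered about half. Work it out for each extraction and report the mean and spread.

The usual worry with this kit arises when you lyse cells or embryos. They release genomic DNA, which the bundled DNase may not clear, and some can persist through a second digest. That DNA can inflate the apparent amount of RNA. For such samples, the better default at low input is RNeasy Plus Micro with its gDNA Eliminator column, checked by qPCR without reverse transcription against both a multicopy repeat and an ordinary gene.

Your input, though, was chemically synthesized RNA in water. It contained no genome, nor even a DNA template from transcription. A repeat assay would have nothing to find, and neither another digest nor a change of kit would correct anything. Go ahead, bearing in mind that recovery of a short RNA may differ from that of full-length mRNA.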